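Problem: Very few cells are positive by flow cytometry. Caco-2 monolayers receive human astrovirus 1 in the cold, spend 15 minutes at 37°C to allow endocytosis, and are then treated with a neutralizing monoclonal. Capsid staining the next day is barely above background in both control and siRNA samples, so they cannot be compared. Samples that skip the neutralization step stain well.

Suspect that antibody went on too soon. Half-escape can take about an hour with a monoclonal and two with serum, outlasting even genome release at roughly 45 minutes. Using control cells and unchanged antibody conditions, neutralize at 0, 30, 60, 120, 180 and 240 minutes. Time zero should read near background. Keeping infection in the linear range, divide the percentage positive by that without antibody, and compare samples where this ratio reaches 0.5. Recalibrate for any new virus, cell line or reagent, adding early points, because some viruses escape within minutes.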